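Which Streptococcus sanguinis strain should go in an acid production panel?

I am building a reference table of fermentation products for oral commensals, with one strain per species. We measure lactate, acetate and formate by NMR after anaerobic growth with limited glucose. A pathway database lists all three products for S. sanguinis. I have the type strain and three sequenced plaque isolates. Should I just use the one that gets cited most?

Use one whose pathways you have shown to work. Citations and type status are tiebreakers.

Your database entry may rest on another isolate's genome, or on a match to a disrupted gene. Gardnerella vaginalis illustrates the risk. Formate is a normal Gardnerella product, made by UPII 315-A and usable by another vaginal anaerobe. Yet it is undetectable from the type strain, ATCC 14018, most likely owing to a nonsense mutation in pyruvate formate-lyase. A table built on that strain would omit a product altogether.

For your four candidates, pull out the genes for lactate dehydrogenase, phosphate acetyltransferase, acetate kinase, and pyruvate formate-lyase with its activator. Compare them with other S. sanguinis genomes, and set aside strains with truncated, frameshifted or prematurely stopped copies. Confirm species identity, then run NMR on triplicate supernatants at around 48 hours, correcting for sterile medium. Where formate is weak, try about 10 and 100 mM pyruvate and record growth, which may suffer.

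Your type strain may well pass. Whichever you choose, print its strain number beside the yields.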